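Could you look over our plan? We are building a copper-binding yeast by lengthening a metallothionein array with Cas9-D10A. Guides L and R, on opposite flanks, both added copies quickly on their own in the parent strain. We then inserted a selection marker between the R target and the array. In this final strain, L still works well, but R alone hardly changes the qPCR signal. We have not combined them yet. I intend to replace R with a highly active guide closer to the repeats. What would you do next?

The marker now sits between R and the array, and R has become weak at that position, possibly because of the added distance. That may suit you. A guide that barely works alone can multiply a strong partner's effect, whereas your replacement would create two strong nicks, which can be less than additive or fail.

1. Keep L with R as your first pair. Also find a right-flank guide with roughly a third to half of L's rate in the final strain, as a moderate partner often does better still.
2. In that strain, run both pairs, every guide alone, and a no-guide control. Induce at least three cultures each for about three days.
3. Calculate (final copies − initial copies) / generations from qPCR. Count generations by summing log2(final density / initial density) over passages.
4. Test for interaction by two-way ANOVA, correcting for multiple comparisons, but choose the pair by absolute gain.
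5. Verify tandem structure with long reads, and pick clones by copper binding.

Evidence is sparse and context matters, so include your proposed replacement as a comparison if you can.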